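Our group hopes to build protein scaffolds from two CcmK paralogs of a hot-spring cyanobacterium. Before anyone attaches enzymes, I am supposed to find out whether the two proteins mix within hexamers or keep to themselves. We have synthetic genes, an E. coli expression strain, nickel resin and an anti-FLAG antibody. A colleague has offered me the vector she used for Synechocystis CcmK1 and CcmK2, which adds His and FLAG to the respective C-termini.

One borrowed layout could make compatible proteins look as though they keep apart. It suits her pair, yet it underreports Synechocystis CcmK3 with CcmK4, where the C-terminally tagged bait appears to be clipped and same-end tags give weaker signals. That pair prefers N-terminal His on CcmK4 and C-terminal FLAG on CcmK3, but the preference rests on qualitative blots and may not transfer to ours.

I will begin by expressing each paralog alone, tagged at either end, and noting solubility and extra bands. I will keep insoluble versions because a partner might rescue them.

The deciding experiment is to co-express all four combinations of His and FLAG positions side by side. Next to them I will run His-tagged bait with FLAG-tagged bait, which shows the signal from efficient mixing. I will adopt whichever layout gives plentiful, intact bait and the strongest partner band.

If an eluate lacks bait, I will record it as uninformative. If the partner co-purifies, native mass spectrometry with dissociation can confirm that both share one hexamer.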